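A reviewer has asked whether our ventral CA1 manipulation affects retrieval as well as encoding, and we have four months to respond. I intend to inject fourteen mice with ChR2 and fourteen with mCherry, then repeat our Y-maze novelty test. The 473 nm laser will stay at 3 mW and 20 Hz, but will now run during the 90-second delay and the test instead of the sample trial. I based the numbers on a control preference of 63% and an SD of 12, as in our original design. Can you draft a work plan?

Hold the injections until you know how controls behave with the new timing. An mCherry mouse that prefers the novel arm after an illuminated sample trial may show no preference when the laser runs through the delay and test. This can happen at a few milliwatts, where heating is negligible, possibly because the mouse attends to the flashes while you are scoring it. The finding is not widely established, and the separate roles of delay and test light are unknown, but it could leave you with nothing to tell the reviewer.

First, revise your expectation for controls to 50–55%. That is a judgment for planning, which your own measurements will replace.

Second, black out the sleeve and implant, and give the mice experience of the flashing in another enclosure. Do not assume that this has solved the problem.

Third, and most importantly, pilot three groups of tethered mice without opsin. Leave one unlit, illuminate one during sampling, and give one the full proposed schedule. Separate groups suit your deadline, since repeated sessions should be counterbalanced and weeks apart. Go ahead only if the proposed schedule leaves preference clearly above chance.

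Fourth, redo your numbers with that group's mean and SD. The expected gap is D = f × (mean − 50), where f is the proportion of preference that ChR2 activation removes. You need roughly 16 × SD²/D² per group for 80% power at two-sided 5% significance. Fourteen suffices for complete abolition from 63%. From 54% you would need 144, and from 50% the experiment cannot work.

Fifth, prepare a fallback now. Novel-object recognition and rewarded T-maze alternation can reveal opsin-specific deficits with light at test or choice. Explain to the reviewer that they assess related but different processes.

Finally, present the mCherry comparison with chance for each schedule ahead of any group comparison. If neither group prefers the novel arm, state that the assay failed and that the retrieval question remains open.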